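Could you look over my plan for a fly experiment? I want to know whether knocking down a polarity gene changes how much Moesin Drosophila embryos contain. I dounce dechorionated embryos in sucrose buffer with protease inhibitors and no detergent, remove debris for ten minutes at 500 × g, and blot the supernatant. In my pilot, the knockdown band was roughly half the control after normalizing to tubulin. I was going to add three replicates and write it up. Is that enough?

Change the sampling before you replicate. Your debris spin can remove plasma membrane with Moesin attached, and if the knockdown sends more into that pellet, the band can halve with no loss from the embryo. Replicates would repeat the error, and tubulin would not correct it.

1. Crush and boil stage-matched embryos in SDS sample buffer, and blot them uncleared to obtain the total.
2. Dounce parallel batches identically, save some input, and spin the rest immediately as usual.
3. Resuspend each pellet to the volume of its supernatant. Boil both in sample buffer and load equal volumes, since equal protein masses would distort the proportions.
4. Check that the pellet signal (P) plus the supernatant signal (S) approximates the equivalent input. Calculate p = P/(P + S) for each genotype in independent preparations.

A lower total means less Moesin. An undiminished total with a higher p means redistribution, and both changes can occur together. If p shifts, image Moesin against a membrane marker, because aggregates and unbroken embryos also sediment.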